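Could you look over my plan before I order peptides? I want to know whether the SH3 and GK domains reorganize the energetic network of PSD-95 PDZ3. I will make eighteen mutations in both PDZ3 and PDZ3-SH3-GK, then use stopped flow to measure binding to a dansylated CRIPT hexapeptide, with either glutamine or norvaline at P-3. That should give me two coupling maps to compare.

Order the same pair as dansylated peptides covering CRIPT's last fifteen residues, and run every cycle at both lengths. With the hexapeptide, your two constructs give couplings of largely opposite sign. With the native extension, couplings generally weaken and the maps look more alike, so your present plan could mistake a ligand-specific contrast for general reorganization. Whether the extra residues or the relocated dye causes that change is unsettled.

Budget for twice the measurements, and keep the norvaline substitution, which is measurable at both lengths. Where PDZ3-SH3-GK binds biphasically, pair the fast association and dissociation phases so that Kd = koff/kon describes one conformation.

For each length, subtract the PDZ3 coupling from the PDZ3-SH3-GK coupling at every position. Propagate the errors and repeat several whole cycles. If each coupling is good to about 0.1 kcal/mol, set aside differences under roughly 0.3 kcal/mol.

Credit SH3 and GK with the differences that persist at both lengths, for these ligands, and report the rest as specific to one peptide.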